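Dear colleague,

On stripes coated with 10 µg/mL of a guidance protein, one kind of embryonic neuron moves away while another lies scattered as though nothing were there. With five times as much, the second kind collects on the stripes. The lower dose probably signals too faintly to halt it.

Brain labelling has a similar trap. A trace of one vector activates a second, fluorescent one in hippocampal neurons, but that recipe leaves infected Purkinje cells unlit, probably because their switch is harder to flip. Each time, a setting borrowed from a ready responder makes another look incapable. Now to your plan.

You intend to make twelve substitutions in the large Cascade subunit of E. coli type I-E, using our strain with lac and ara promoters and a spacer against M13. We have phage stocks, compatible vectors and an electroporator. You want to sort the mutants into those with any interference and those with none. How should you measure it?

The boundary you care about lies at the faint end, where a test built around the parent may register nothing. Our customary phage spots are the standard dose, and your damaged complexes are the overlooked neurons. You could end up calling active mutants dead.

The neuroscientists can add more reagent, but extra phage won't help you. Plaquing can hide partial interference completely, probably because infection recurs until the defence is overrun. Modest evidence shows that transformation reveals it, even though the parent looks less impressive there.

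So induce with 1 mM each of IPTG and arabinose, and only then make competent cells. Electroporate 10 ng of empty vector, target plasmid or seed-mismatched escape plasmid, using three independent batches and including parent and no-spacer strains. Expect about 100-fold fewer target colonies from the parent. Accept any repeatable, target-specific deficit beyond the no-spacer baseline as interference, however small.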